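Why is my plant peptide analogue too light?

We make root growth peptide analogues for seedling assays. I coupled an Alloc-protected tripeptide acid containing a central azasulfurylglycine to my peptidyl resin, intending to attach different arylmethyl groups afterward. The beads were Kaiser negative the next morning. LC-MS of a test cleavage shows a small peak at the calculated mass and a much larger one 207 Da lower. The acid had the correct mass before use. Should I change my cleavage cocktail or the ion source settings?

Look at the coupling first. Subtract 94 Da, the azasulfurylglycine residue, from your gap. If the remaining 113 Da matches your fragment's C-terminal residue, you have very likely attached only the N-terminal amino acid, with its Alloc intact. That consumes the amine, which explains the Kaiser result.

Such fragments can come apart when activated with hydrogen on the sulfonyl-bound hydrazide nitrogen. **Put Fmoc on that nitrogen before activation**, and restart with fresh peptidyl resin. Merely omitting base is unreliable, because DIC can also produce a sulfahydantoin. If you kept the filtrate, look for that 18 Da below your acid.

1. Return to the Alloc tripeptide tert-butyl ester. Stir it in aqueous dioxane with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate, for 1 hour at 0 °C followed by 18 hours at room temperature. Purify by column.
2. Expose the product to TFA/dichloromethane (1:1) for 90 minutes.
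3. Shake the resin with this acid, DIC and HOBt, all at 1.25 equivalents, in DMF for 18 hours.
4. Cap with acetic anhydride, and only then strip Fmoc using 20% piperidine in DMF, twice for half an hour.
5. Add 3 equivalents each of arylmethyl bromide and 40% aqueous tetraethylammonium hydroxide in DMF, and leave for 18 hours. Expect half to three quarters to be monoalkylated, with some double alkylation.
6. Cleave Alloc in two 2-hour rounds with 0.2 equivalents of Pd(PPh3)4 and 7 of dimethylbarbituric acid in dichloromethane/DMF (3:2). Rinse with 0.5% sodium diethyldithiocarbamate, or further couplings may suffer.

The mechanism is unsettled and experience is limited to one peptide family, so repeat your test cleavage after steps 3 and 5. The first should show intact chain, 222 Da heavier while it carries Fmoc. On the second, compare the unalkylated and dialkylated peaks before adding more bromide.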